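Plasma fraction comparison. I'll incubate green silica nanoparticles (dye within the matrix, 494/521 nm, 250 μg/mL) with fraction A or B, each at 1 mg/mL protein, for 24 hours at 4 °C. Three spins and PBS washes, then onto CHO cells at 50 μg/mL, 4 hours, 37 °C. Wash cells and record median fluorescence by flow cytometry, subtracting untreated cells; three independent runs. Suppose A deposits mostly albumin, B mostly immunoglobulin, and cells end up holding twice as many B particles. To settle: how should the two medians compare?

Consider what a dye molecule experiences here. It sits inside silica through the cold day in protein, the spins and the washes, while albumin or immunoglobulin settles on the outside. Could those coats change its brightness unequally? Quenching by protein generally needs near contact, which the matrix largely prevents, and neither protein absorbs appreciably at 494 or 521 nm. B particles would have to be half as bright as A particles to erase your difference, whereas I would roughly expect a few percent.

Over the four warm hours, many particles move into acidic endosomes and lysosomes. If the dye is fluorescein-like and the silica admits protons, it may dim there. However, both sets follow broadly the same route for the same time, so that dimming should mostly cancel in the ratio. CHO cells also lack the Fc-gamma receptors that would give immunoglobulin-coated particles a dedicated phagocytic route. Particles still stuck to the surface after washing will count too, which suits a comparison of particles held.

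The background-subtracted median for B should therefore be about twice that for A, assuming the doubling applies across the population. Report it as cell-associated particles, covering both bound and internalised ones.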